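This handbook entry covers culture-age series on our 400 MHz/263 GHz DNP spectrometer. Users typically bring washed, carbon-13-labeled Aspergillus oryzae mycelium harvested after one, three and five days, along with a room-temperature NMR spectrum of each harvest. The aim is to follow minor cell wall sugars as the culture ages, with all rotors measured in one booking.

1. Make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). This solvent freezes as a glass, keeping the radical dispersed.
2. Combine 50 µL with about 5 mg of each moist harvest, so that all receive the same dose.
3. **Grind each sample in the solution for 10–15 minutes, even when rushed.** This step matters most. Merely mixed mycelium can remain unenhanced indefinitely, apparently because the radical stays outside the compact wall. A lower field does not fix that.
4. Load about 3 mg, still wet, into a 3.2 mm sapphire rotor and cool to about 100 K, where slower relaxation favors polarization transfer.
5. Measure the microwave on/off ratio and buildup time at 99–105 ppm for every harvest, because these peaks report on the wall rather than glycerol.
6. Regrind samples with weak wall enhancement and strong solvent enhancement, which points to poor penetration. If both are absent, inspect the radical and microwave source.

A ratio around 30 and a 3–5 second buildup are provisional guides for 600 MHz. Establish this instrument's values with a spare sample before booking the series.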